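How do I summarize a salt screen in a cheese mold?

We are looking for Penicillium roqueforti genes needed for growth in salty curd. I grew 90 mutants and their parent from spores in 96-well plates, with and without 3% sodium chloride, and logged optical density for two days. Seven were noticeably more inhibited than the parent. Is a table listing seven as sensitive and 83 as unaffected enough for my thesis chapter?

That table could label truly sensitive mutants as unaffected. You have shown only that 83 strains begin growing normally in liquid at one dose. In Neurospora exposed to furfural, a deletion can pass such a test and still be plainly impaired on agar, possibly because early turbidity says little about continued hyphal extension. Examples are few and may not carry over to salt, so check by running all 90 both ways.

Start with a salt series on the parent, separately in broth and on agar. For each, pick one level that slows it moderately and another that slows it severely while allowing recovery. Some defects show at only one. Use the same carbon source throughout.

Next, place equal spore numbers on agar at those levels and without added salt. Use three independent spore preparations, always including the parent. Measure radii for several days or longer, and give stalled colonies time. Write down when each starts, then fit its extension rate from that point.

Work out the fraction of its unsalted rate that each strain retains in salt. S is the mutant's fraction divided by the parent's. Below one, the mutant has a salt problem over and above any general weakness.

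Alongside this, read liquid cultures every 15 minutes over your two-day window. Remove the matched blank and starting value. Report how much later growth becomes detectable in salt, and separately report 1 − salted/unsalted final density.

Let variation among parent replicates define the normal range. A repeatable defect in any one measure counts, while "no sensitivity detected" requires normal behavior in both formats.

Finally, complement each hit in the assay that caught it and retest on a curd-like medium. Count germinated spores at two early times suited to your mold. Constitutive expression can then show whether the gene also raises tolerance.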